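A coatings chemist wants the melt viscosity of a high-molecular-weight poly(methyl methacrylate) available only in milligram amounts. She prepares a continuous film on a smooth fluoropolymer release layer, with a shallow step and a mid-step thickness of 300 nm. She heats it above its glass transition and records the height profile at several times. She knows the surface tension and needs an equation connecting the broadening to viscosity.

Surface curvature creates a pressure p = −γ ∂²h/∂x², where γ is surface tension. For viscosity η, the lubrication balance is η ∂²u/∂z² = ∂p/∂x. The free surface carries no shear stress, while at the substrate u = b ∂u/∂z defines the slip length b.

Integrating gives the flux Q = −(h³ + 3bh²)(∂p/∂x)/(3η). With v = γ/η, volume conservation yields:

∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]

For shallow steps of mid-step thickness h₀, slip simply multiplies the rate by F ≈ 1 + 3b/h₀. A no-slip fit therefore looks good but returns η/F.

Slow flow does not make F close to one. Polystyrene above roughly 100 kg/mol on amorphous fluoropolymer retains b near 300–350 nm, on the scale of monomer size times monomers between entanglements. Only short chains give tens of nanometres. Similar slip here would make F about four.

Those values are not established for her polymer, so she must calibrate. She should anneal an identical film on bare silicon alongside, fit v with b = 0, and calculate η = γ/v. Fixing v and the thicknesses, she then fits only b on the release layer. Because the derivation assumes weak slip, she should check for collapse against x/t^(1/4) and a thickness-independent b.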